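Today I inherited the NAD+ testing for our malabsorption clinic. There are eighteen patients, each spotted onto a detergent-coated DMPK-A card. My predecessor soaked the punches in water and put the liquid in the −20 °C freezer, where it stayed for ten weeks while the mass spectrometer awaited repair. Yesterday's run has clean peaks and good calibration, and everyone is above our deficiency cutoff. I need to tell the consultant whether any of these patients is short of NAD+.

Ordinarily I would treat stored values as minimums and reassure her, but that reasoning only covers losses on the card. Frozen water extracts from these cards can gain about half again, enough to lift a deficient patient over our cutoff.

I will tell her that deficiency remains possible and ask for repeat samples, since neither late solvent nor a blanket correction can rescue these. This time I will use guanidinium cards, or add 200 µL acetonitrile per 100 µL eluate before freezing. Patient evidence is lacking, so I will confirm that stored aliquots stay within 85–115% of fresh values.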